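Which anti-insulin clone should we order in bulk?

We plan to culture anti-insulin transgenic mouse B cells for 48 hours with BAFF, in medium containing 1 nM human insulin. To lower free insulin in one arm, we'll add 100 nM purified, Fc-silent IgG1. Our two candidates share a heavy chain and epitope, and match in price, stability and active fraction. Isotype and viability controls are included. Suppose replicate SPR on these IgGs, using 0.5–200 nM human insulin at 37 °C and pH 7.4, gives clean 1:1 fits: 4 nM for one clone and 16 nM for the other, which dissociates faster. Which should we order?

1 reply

Start with how much insulin each clone would leave unbound. Your 100 nM IgG supplies about 200 nM binding sites, a large excess over 1 nM insulin, so the free fraction is approximately Kd divided by the sum of Kd and site concentration. That gives about 20 pM free insulin with the 4 nM clone and 74 pM with the 16 nM clone. Both bind most of it, but the residual exposure differs nearly fourfold.

Could the SPR ranking be misleading? Insulin does form dimers and zinc hexamers, but at 0.5–200 nM it should be essentially monomeric, as in your medium. With insulin as the analyte, IgG bivalency shouldn't inflate the affinity either. You would have clean, replicated fits on the actual antibodies at culture temperature and pH, so I'd trust them. Faster dissociation brings no benefit here, since you want sustained sequestration and 48 hours is ample for equilibration.

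The more interesting issue is that the treated arm gains immune complexes as well as losing free insulin, which an isotype control won't reproduce. Fc silencing takes care of inhibitory Fc receptor engagement, but an IgG carrying two insulins could conceivably bridge B cell receptors if they recognize a different face of the hormone. However, only about one site in 200 will be occupied, putting doubly loaded IgG at roughly 2 pM in solution. More decisively for your purchase, the clones share an epitope and would carry almost the same insulin load, so this gives little reason to prefer the weaker one.

Finally, the transgenic receptors will compete for insulin, and the cells may consume some. At ordinary culture densities, though, their receptors are vastly outnumbered by antibody sites. The antibody will set the free concentration, and tighter binding will leave less available to the cells. With price, stability and active fraction matched, nothing offsets that advantage.

Order the 4 nM clone and run the experiment as designed. I'm confident it is the better choice for lowering free insulin.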